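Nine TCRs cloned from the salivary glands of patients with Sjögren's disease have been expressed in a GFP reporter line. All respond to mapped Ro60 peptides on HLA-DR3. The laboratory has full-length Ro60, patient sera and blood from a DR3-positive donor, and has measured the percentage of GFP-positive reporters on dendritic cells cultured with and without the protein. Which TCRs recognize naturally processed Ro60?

A reporter's signal has roughly three sources: tonic activity, T; recognition of peptides the presenter already displays, E; and recognition of peptides from added protein, A. Below saturation, unloaded wells read T + E and loaded wells read T + E + A.

The fold change is therefore 1 + A/(T + E). Dendritic cells make Ro60, so E can be large precisely because a TCR recognizes it. The ratio then approaches one, and a true autoreactive receptor fails.

HLA blockade suppresses E while sparing T, which gives two estimates in percent GFP-positive cells:

E ≈ unloaded with isotype − unloaded with blockade

A ≈ loaded − unloaded

Weaker presenters may have a smaller E, leaving A visible. The design follows from this.

1. Apply anti-HLA-DR or isotype, at 10 µg/mL, to unloaded as well as loaded cells.
2. Compare dendritic cells with the same donor's monocytes or blood mononuclear cells.
3. Boost A with immune complexes. Preincubate Ro60 with purified, high-titer patient IgG for an hour, for final concentrations of 2 and 20 µg/mL respectively. Load dendritic cells during overnight LPS maturation.
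4. Culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells.
5. Include reporter alone, free protein, patient IgG alone, protein with healthy IgG, peptide and an irrelevant TCR. Derive thresholds from that TCR and replicate variation.

A blockable A shows recognition of processed, added protein. A large E suggests endogenous presentation, so retain that TCR and read A on the quieter presenters. Signal without presenters reflects T. A peptide-only response suggests poor processing only when baselines are low and the complexes activate another reporter.

E could also reflect alloreactivity or cross-reactivity, and how often endogenous Ro60 causes it is unknown. Before naming its source, test further donors sharing only the restricting allele and knock down Ro60 in the presenters.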